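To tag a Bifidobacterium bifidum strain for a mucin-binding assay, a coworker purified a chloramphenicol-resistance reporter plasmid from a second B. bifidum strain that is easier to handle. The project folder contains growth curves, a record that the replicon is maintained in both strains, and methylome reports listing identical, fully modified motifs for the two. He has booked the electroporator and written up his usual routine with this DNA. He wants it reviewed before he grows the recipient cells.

His choice of DNA is sound. Borrowing another strain as a plasmid host causes trouble when its methylation differs from the recipient's. Restriction sites can then remain exposed, and the plasmid may transform worse than unmethylated DNA, even within a species. With an uncharacterized donor, he would need to prepare it in dam⁻ dcm⁻ E. coli instead.

These methylome reports, however, show the same motifs fully modified in both strains. His plasmid already carries the pattern that the recipient treats as its own, and remaking it without methylation would discard that protection. He should proceed as follows.

1. Grow the recipient anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4.
2. Chill the culture, wash the cells twice in cold 10% glycerol, and concentrate them 75-fold.
3. Mix 100 µL of cells with 250 ng of the existing plasmid and hold them on ice for 15 minutes. Treat another aliquot identically without DNA.
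4. Pulse for about 5 ms in a 1 mm cuvette, starting at 1.5 kV.
5. Add 0.9 mL of broth and let the cells recover anaerobically for 2.5 hours at 37°C.
6. Plate a recorded fraction on 10 µg/mL chloramphenicol, provided that this concentration suppresses the untransformed strain. Incubate anaerobically for two to three days.
7. Check that the no-DNA plate is clear, then divide the colony count by the product of micrograms used and fraction plated. If he plates one tenth of the recovery, the divisor is 0.25 × 0.1, or 0.025 µg.

These conditions are a starting point and have not been proven optimal for every strain. If colonies are scarce, he should check the cell preparation and try a few voltages on one batch. Nothing in his records calls for a different plasmid host.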